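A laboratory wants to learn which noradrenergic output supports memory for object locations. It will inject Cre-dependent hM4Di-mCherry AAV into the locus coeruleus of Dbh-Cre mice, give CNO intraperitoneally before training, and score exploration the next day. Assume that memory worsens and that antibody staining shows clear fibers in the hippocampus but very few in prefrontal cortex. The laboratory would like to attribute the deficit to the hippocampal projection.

Question 1. The usual approach is to equate the stained fibers with the inhibited outputs, which overlooks axons carrying too little receptor to see. Why would those axons matter?

Answer. Intraperitoneal CNO can reduce firing in the locus coeruleus itself, so a terminal needs no receptor of its own to lose output. The hippocampal label shows that these neurons reach the hippocampus, but scant prefrontal label does not show that cortex escaped. In the ventral tegmental projections of TH-Cre mice, the fusion can mark less territory than unfused mCherry. Whether noradrenergic axons behave the same way has to be checked.

Question 2. How should the laboratory find out where the manipulated neurons project?

Answer. It should compare the fusion with Cre-dependent unfused mCherry in several mice each. Above all, the groups must be alike in serotype, promoter, titer, injection and time allowed for expression, because otherwise extra fibers might merely reflect extra transduced cells. Existing mCherry controls will do if they meet those conditions. Corresponding sections of brainstem, hippocampus, prefrontal cortex and other targets should be stained in one session and imaged without changing settings. Fiber label in each target is then compared with the number and position of labeled cells in and near the locus coeruleus.

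Question 3. What should the laboratory do with each possible result?

Answer. Where the two constructs label equivalent cells and the same targets, it can adopt the fusion map, and measure prefrontal norepinephrine release in intact mice with and without systemic CNO if it wants to call that cortex spared. Where they label different cells, it should express the receptor together with a distinguishable cell-filling reporter and map again. Where equivalent cells give clear prefrontal fibers only with unfused mCherry, it should regard prefrontal cortex as potentially affected and ascribe the deficit to locus coeruleus inhibition without naming a single pathway.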